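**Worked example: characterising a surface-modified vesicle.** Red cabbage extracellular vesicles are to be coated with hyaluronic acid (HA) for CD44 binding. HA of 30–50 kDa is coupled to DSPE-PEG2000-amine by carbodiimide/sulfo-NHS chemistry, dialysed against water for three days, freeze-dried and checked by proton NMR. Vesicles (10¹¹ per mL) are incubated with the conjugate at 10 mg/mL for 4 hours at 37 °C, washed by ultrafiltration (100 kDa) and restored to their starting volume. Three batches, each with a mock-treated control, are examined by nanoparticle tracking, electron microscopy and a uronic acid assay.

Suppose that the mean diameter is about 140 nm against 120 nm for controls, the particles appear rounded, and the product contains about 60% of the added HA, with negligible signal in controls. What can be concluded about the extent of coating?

Let's see whether that much HA could fit on the vesicles. We added 10 mg/mL of conjugate, mostly HA by mass, and retained about 6 mg/mL. At roughly 40 kDa, that is 9 × 10¹⁶ chains per mL. Dividing by 10¹¹ vesicles gives us nearly a million chains each.

A 120 nm vesicle has about 45,000 nm² of surface, so we would need around 20 chains per nm², where a single lipid occupies about 0.7 nm². That is impossible. Even a generous one chain per 10 nm² accounts for only about 0.3% of the input, and a severalfold counting error cannot close the gap.

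So where is the rest? The conjugate is amphiphilic and far above the concentration at which we'd expect it to assemble into micelles or larger aggregates, which a 100 kDa filter retains. Free HA may also be held back, because its expanded coil is much larger than a globular protein of equal mass. The uronic acid assay counts all of this, and our mock control cannot reveal it because it received no conjugate.

Does the extra 20 nm help? It fits a coating, but conjugate aggregates could shift the mean, and residual HA could raise viscosity, which tracking interprets as larger size. Rounded particles in the microscope don't distinguish these possibilities either.

We therefore cannot determine the extent of coating. Some insertion is plausible, but almost all the measured HA, probably over 99%, is not anchored to vesicles, so 60% is only a filter retention figure. We should take conjugate alone through the whole procedure, then separate the real product on a density gradient, using that control to locate free conjugate. We can then measure HA per vesicle with a sensitive label and confirm colocalisation with a vesicle marker on single particles. CD44 binding should be tested after this cleanup, since excess HA would compete for the receptor.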